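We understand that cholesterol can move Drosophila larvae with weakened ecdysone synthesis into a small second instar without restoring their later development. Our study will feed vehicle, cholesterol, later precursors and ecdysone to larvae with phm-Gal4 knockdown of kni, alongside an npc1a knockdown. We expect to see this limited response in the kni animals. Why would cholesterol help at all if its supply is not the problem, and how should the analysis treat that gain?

The likely explanation is that RNAi leaves some pathway activity, which converts extra substrate into enough hormone for a single molt. We will present this as probable, since uptake, stability or altered sterol handling could also shape the response. Whatever the cause, the small second instar does not identify the faulty step, and some larvae reach it without supplements.

Our primary outcome will therefore be the third-instar fraction for each precursor, compared with ecdysone and vehicle against replicate variation. We will first confirm that ecdysone rescues and that our cholesterol food rescues npc1a. Cholesterol groups will be followed beyond day 5.

For kni, we expect rescue to improve gradually with later intermediates. Before attributing that to pathway-wide loss, we will repeat the feeding at matched doses and measure biosynthetic enzyme transcripts in 10–15 third-instar ring glands per sample, with RNAi held off until the second instar by temperature-sensitive Gal80.

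We will classify a gain in small second instars as partial compensation, and suspect supply only where cholesterol restores normal development.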